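The fluid around the brain picks up a little of the magnetically labelled water that MRI uses to trace blood flow. Standard analysis assumes it has none, and so credits that signal to the adjacent grey matter, whose blood flow reads high. A contributor denied its own term is added to another's account.

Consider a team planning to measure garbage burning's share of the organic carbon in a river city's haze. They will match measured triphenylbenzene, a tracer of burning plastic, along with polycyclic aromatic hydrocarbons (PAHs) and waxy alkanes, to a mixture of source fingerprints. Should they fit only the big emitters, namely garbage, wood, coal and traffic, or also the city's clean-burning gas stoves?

The stoves correspond to the fluid, and garbage to the grey matter. But here the error can outgrow the thing omitted. Gas exhaust can be so rich in PAHs that another source probably needs far more carbon to account for them. The shorter list would overstate the benefit of stopping rubbish fires.

The team should include the stoves, although they have no tracer of their own. Triphenylbenzene does not pin garbage down when shared compounds are fitted too. Though the evidence is slim, dropping gas that makes up 1–2% of the carbon can raise the garbage estimate 1.3–1.7 times with almost no loss of fit. They should run the shorter list only as a sensitivity test, and not prefer it for leaving less carbon unexplained.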